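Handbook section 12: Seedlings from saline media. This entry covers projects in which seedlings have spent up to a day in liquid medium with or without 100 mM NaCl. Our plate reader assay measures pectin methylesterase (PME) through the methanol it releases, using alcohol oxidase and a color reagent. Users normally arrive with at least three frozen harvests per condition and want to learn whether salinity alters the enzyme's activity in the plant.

A methanol reading reflects the ions in the well, because extraction has replaced those in the wall. Since salt appears to activate existing PME, both groups can read alike in a shared buffer.

1. Extract in 500 mM KCl, so controls never meet the salt under test. Match extract volumes, because potassium also affects PME.
2. Assay every extract with and without 100 mM NaCl in the reaction. This is the essential comparison, since it reveals direct activation.
3. Run boiled blanks and methanol standards in both mixtures, because salt could affect detection.
4. Compare treated and control harvests in unsupplemented wells, which measures extractable activity alone.
5. Dot-blot wall pectin from both groups at 5 µg sugar per spot, because walls record what happened before extraction. Probe with 2F4, backed by LM18 or JIM5. LM19 and LM20 alone may miss the change.
6. Repeat the blot on seedlings given salt plus the inhibitor epigallocatechin gallate, to test whether the change depends on PME.

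Salt-stimulated wells, unchanged extractable activity and inhibitor-sensitive de-esterification together support activation. Report it as an inference that identifies no tissue or isoform.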